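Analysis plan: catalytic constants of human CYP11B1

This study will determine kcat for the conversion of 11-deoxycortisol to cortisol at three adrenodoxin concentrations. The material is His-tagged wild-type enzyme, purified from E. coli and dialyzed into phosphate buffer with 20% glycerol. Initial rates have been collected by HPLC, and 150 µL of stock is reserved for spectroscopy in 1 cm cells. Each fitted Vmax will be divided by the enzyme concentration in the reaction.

Stock concentration will be measured with 5 mM Cymal-5 replacing substrate. Even substrate-saturated CYP11B1 is incompletely reduced by dithionite, so a conventional CO difference assay would inflate kcat.

Absolute spectra will be recorded after dithionite and after CO. Acceptance requires a maximal 448 nm band without residual 392 nm or growing 420 nm peaks. The difference between these scans will give micromolar concentration as (ΔA450 − ΔA490) × dilution / 0.091.

Otherwise, we will report A393 × dilution / 0.096 from a separate, unreduced aliquot, shifted fully to high spin with 400 µM 11-deoxycorticosterone.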